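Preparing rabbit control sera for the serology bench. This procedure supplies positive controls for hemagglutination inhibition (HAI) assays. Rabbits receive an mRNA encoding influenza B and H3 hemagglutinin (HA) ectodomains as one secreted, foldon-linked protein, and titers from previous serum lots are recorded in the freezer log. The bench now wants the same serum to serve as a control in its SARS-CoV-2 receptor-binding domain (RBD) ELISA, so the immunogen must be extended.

Add RBD at the C-terminus and leave B HA immediately behind the signal peptide.

1. Specify the order B, H3, RBD. Inserting RBD at the front may look equivalent, but it can weaken the serum's HAI activity against B and possibly H3.
2. Connect the antigens with foldons bordered by glycine-rich linkers, using a long linker after each. Multiple foldons are tolerated, although neither they nor the spacing compensate for displacing B HA.
3. Blot culture supernatant for the full-length product, so that animals are not spent on a defective construct.
4. Immunize parallel rabbits with the old construct. The recommended order has only modest support, from mice, and needs checking in this species.
5. Titrate individual sera against both strains before pooling, because a loss need not stay near the new junction. Record 2^d and its confidence interval, with d equal to the new mean log2 titer minus the old. Confirm RBD binding by ELISA.
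6. If HAI suffers, co-formulate the old mRNA with a separate RBD mRNA, which preserves the established HA protein.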